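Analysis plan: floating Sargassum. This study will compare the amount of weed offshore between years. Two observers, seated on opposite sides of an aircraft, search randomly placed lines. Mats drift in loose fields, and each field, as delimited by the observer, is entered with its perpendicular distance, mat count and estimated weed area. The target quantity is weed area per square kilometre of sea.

Field boundaries depend on observer judgement. Nearby fields may be divided and remote ones merged, imitating missed detections and leading a detection function to add weed already recorded, even with a size covariate. We will therefore first plot summed mats and summed weed area in equal-width distance bands, bootstrapping lines for uncertainty. If both stay constant to distance w, our relative index will be weed area within w divided by 2wL, where L is length searched. If they decline, we will reduce w or model detection, preferably for individual mats.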